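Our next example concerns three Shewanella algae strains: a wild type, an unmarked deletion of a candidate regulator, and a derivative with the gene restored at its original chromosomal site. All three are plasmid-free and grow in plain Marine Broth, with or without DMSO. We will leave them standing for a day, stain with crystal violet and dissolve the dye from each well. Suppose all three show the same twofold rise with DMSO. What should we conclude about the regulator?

You may remember that equal totals sometimes mislead in complementation assays. In static Shewanella algae cultures, the empty vector pSRK-Km raises baseline biofilm enough to hide a roughly twofold response to DMSO. The likely reason is that a heavy ring at the air–liquid interface swamps the extra biofilm on the bottom. Alternatively, the plasmid, or the antibiotic or inducer that goes with it, weakens the response itself.

Now look at how our strains were built. The gene went back into the chromosome, none of them carries a plasmid, and the broth contains no antibiotic or inducer. Both explanations need something that these wells do not contain. Indeed, the twofold response is there to see in the totals.

So we analyse this in the ordinary way. Subtract the medium blank, divide each strain's OD590 with DMSO by its OD590 without, and compare those ratios across biological replicates. The deletion responds just as the parent and restored strain do, and we conclude that this regulator is not required for the DMSO response under these conditions.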